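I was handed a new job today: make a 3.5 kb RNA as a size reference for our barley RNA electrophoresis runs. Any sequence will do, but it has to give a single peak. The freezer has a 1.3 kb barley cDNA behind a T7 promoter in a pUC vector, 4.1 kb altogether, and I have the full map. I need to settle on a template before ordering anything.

Normally I would cut far into the vector for extra length, but that takes T7 through the pUC origin, where around half the polymerases can stop. That means two peaks, even with a PCR copy. My ceiling is the distance from the transcription start to the origin's near edge. I'll measure it, clone in enough extra barley DNA to cover the shortfall, and cut at 3.5 kb, before the origin, keeping one promoter. Stopping isn't well characterized across constructs, so I'll check a DNase-treated pilot on a denaturing gel.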